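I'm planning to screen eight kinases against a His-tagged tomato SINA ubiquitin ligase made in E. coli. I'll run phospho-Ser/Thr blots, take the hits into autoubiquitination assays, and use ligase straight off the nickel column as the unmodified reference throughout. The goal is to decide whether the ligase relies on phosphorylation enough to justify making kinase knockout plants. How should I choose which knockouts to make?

Test your reference first. Arabidopsis SINA2 leaves E. coli with Ser/Thr phosphate that supports its activity, put there, I suspect, by host kinases. Your ligase might too, so activity without added kinase cannot show independence from phosphorylation.

Compare equal amounts of untreated, mock-treated, lambda phosphatase-treated and rephosphorylated ligase by blot and activity assay, removing the phosphatase before adding each kinase. If either readout drops below the mock, make dephosphorylated ligase your baseline. Then put the kinases that restore both signal and activity at the top of your knockout list.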